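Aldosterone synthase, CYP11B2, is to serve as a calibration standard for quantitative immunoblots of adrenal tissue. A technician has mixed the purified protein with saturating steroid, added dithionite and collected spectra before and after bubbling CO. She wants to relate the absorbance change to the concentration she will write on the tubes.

Only reduced heme binds CO. For total concentration C (µM), converted fraction f and a 1 cm path, ΔA450 − ΔA490 = 0.091fC. Like CYP11B1, CYP11B2 reduces incompletely, so assuming f = 1 underestimates C.

Omitting reduction eliminates f. Saturate pure ferric protein with 11-deoxycorticosterone, confirm a complete high-spin shift, and calculate C = A393 / 0.096 using this general P450 coefficient. Then correct for dilution.

Alternatively, substituting 5 mM Cymal-5 for steroid brings f to one in wild-type CYP11B1. This remains untested for CYP11B2, so require absolute spectra showing a 448 nm peak without 392 or 420 nm bands.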